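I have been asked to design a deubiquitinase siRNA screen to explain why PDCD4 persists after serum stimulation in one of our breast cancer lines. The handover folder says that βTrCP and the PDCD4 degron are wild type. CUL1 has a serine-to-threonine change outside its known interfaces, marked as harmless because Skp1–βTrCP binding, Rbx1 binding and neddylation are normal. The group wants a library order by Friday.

This screen assumes that PDCD4 gets ubiquitinated in the first place. What supports that? The folder only tells me that the ligase is built. A mild cullin substitution could still weaken βTrCP's hold on PDCD4, leaving me hunting for an enzyme that removes chains nobody attached. The precedent is slim and comes from CUL3, so I need my own measurements.

First I will deplete CUL1 and, separately, both βTrCP paralogs in this line and several wild-type lines, then add serum. I will also inhibit S6K1, which primes the degron. If those treatments work and raise PDCD4 everywhere except here, this pathway is probably already off.

Next I need binding data with vector, wild-type CUL1 and the variant at matched expression. I will even out PDCD4 inputs with a short proteasome block, pull down βTrCP, and divide recovered PDCD4 by recovered βTrCP.

If the variant lowers that ratio, I will try restoring wild-type CUL1 and measure PDCD4 half-life. The library order can wait until I know that this ligase engages its substrate.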